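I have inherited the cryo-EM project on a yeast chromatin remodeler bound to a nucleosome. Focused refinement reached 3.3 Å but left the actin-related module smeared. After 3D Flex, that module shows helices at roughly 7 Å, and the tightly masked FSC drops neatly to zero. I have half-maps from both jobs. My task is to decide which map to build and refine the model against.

Before choosing, I need unmasked FSCs from both pairs of unfiltered half-maps. The Flex halves share a deformation model, which may correlate their solvent noise, and a tight mask would hide that. I will read out to Nyquist, looking for a plateau, bump or rise that only Flex shows. If there is one, I will use Flex solely to place the mobile module, filtered to 7–8 Å, provided that is well short of the onset. Then I will refine the whole model against the focused map with reference restraints. Otherwise, I can refine against Flex to its local resolution.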